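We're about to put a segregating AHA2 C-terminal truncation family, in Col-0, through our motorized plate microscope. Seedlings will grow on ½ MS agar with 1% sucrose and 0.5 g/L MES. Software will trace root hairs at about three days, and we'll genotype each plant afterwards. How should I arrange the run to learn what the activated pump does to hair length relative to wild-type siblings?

Divide the seed between your usual medium and one containing 10 mM MES. Roots with truncated AHA2 release enough protons to acidify your usual agar, and their hairs finish shorter than wild type. With the stronger buffer they finish longer. Sibling controls and automated tracing won't reveal this on a single medium, because the hairs there really are short.

1. Prepare the 0.5 g/L and 10 mM MES media at pH 5.7. Note how much KOH each takes, and make up the potassium difference in the weaker one.
2. Sow several plates of each, with enough seed to get both homozygous classes on every plate.
3. Image everything at one age, alternating media in the queue. The known pattern comes from 3.5 days on standard plates and 2.5 days on strong buffer, so your run needs to confirm it at your chosen age.
4. Restrict tracing to hairs that have stopped elongating. On standard plates the mutant hairs start faster but stop sooner, so unfinished ones misrepresent final length. Check some traces by hand.
5. Link genotypes to images and reduce the output to one mean per seedling. Fit length against genotype, buffer and their interaction, allowing for plate. Thousands of traced hairs don't amount to thousands of replicates.
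6. To see what acidity does by itself, include wild type on plates stepping from pH 5.7 to 5.0. Progressively shorter hairs tell you the series is working.

Base your conclusion on the interaction. Should the sibling difference be the same on both media, put a pH microelectrode at the root surface to confirm that the strong buffer holds, then pursue another explanation. Should it diminish or invert, keep both media in the imaging routine and report that the hair phenotype depends on buffering.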